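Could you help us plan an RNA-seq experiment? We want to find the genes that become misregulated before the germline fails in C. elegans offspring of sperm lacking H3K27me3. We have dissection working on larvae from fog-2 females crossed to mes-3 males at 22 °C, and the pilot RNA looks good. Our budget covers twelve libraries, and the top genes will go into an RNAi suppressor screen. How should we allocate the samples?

Collect your larvae from mes-3/+; fem-2(ts) mothers, feminized by growth at 24 °C and mated at 15 °C, and keep the broods at 15 °C. Germline failure reportedly depends on both maternal mutations, so your present cross could spend the budget on germlines that will never fail. Sequence three replicates of each offspring genotype from both homozygous fathers and their heterozygous brothers. First let siblings mature, and confirm that unmarked sperm leave even heterozygotes mostly sterile while controls stay largely fertile. Otherwise, recheck mothers and temperatures before invoking zygotic rescue. Comparative evidence is lacking, so keep fog-2 only if it matches this cross.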